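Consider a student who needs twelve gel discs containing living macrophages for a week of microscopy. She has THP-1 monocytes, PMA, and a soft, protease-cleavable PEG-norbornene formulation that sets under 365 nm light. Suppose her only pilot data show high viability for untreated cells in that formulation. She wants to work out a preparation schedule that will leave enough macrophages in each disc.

The usual schedule makes macrophages on plastic and then embeds them, but it wrongly assumes that monocyte survival predicts macrophage survival. Ignoring division, the yield is:

Live macrophages = live cells cast × fraction surviving × fraction of survivors differentiated.

Her pilot estimates the survival term only for monocytes. For THP-1 macrophages harvested from plastic, that term can be low in the same gel, perhaps through detachment injury or sensitivity to radicals. Its size isn't established, so she cannot calculate a compensating cell density.

Casting monocytes and differentiating them in place keeps survival high for a week, which leaves the last term to verify. That takes 200 nM PMA for 72 hours, followed by collagenase digestion of spare discs and flow cytometry for CD11b and CD68 against untreated and plastic-differentiated controls.

Because laboratories disagree on the survival difference, she should measure it with about three discs per order, before casting and on days 1 and 3. Unless that check favors the other order, she should cast all twelve with monocytes.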